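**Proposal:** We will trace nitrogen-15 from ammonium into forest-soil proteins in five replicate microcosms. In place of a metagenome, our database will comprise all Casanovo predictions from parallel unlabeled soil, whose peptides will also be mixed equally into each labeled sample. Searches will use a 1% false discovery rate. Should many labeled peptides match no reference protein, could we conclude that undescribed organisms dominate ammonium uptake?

**Review:** Heavy labeling can hinder sequencing, but your predictions come from unlabeled material, so that is covered.

My concern is the unrestricted number of candidates seeking a fixed number of assignments. When occupancy is exclusive, admitting another contender can make a legitimate one disappear. One viral polymerase stops extending a poorly seated primer when a particular nucleotide is added, probably because that nucleotide takes the active site.

Here the true peptide is in the primer's position, and its rivals are same-mass predictions with a few incorrect residues. In simpler communities, these can outscore the truth, beat decoys and map to no organism. I suspect that they will in nitrogen-labeled soil too. Familiar microbes would then be undercounted, and their peptides mistaken for novelty.

The conclusion would therefore be premature. Please filter before searching, starting above 0.99, because deleting unmatched hits afterward cannot recover the sequences they displaced. Soil may need a different threshold, so repeat the full search at several, with cleavage disabled. Select the one giving the most labeled peptides that occur in at least two samples and match plausible references. Follow individual spectra between searches: if competition is responsible, some supposedly novel peptides should be replaced by known ones, possibly enough to outweigh the true entries you discard.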